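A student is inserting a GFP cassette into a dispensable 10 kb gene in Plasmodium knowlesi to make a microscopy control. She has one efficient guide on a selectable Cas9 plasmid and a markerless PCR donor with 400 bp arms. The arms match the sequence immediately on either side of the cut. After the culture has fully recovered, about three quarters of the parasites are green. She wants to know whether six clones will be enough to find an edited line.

Begin with who survives selection. Let R parasites repair from the donor and E survive unedited. Most others die, since Plasmodium lacks canonical end joining. If both groups grow equally, the edited fraction is p = R/(R + E).

When arms lie kilobases from the break, repair becomes rarer and p gradually falls. Extending 400 bp arms to 800 bp then recovers much of the loss. Here, however, the arms adjoin the break, and the gene's length is irrelevant. Longer arms would add only a few percentage points, so she should keep her donor and clone as usual.

Each clone is an approximately independent draw, unedited with probability 1 − p. All n clones are therefore unedited with probability (1 − p)^n. Requiring this to be at most 0.05 and taking logarithms gives n ≥ ln(0.05)/ln(1 − p).

With p = 0.75, the bound is about 2.2, which rounds up to three. Six clones are ample. She should confirm both junctions and the absence of the uninterrupted allele in the one she keeps.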